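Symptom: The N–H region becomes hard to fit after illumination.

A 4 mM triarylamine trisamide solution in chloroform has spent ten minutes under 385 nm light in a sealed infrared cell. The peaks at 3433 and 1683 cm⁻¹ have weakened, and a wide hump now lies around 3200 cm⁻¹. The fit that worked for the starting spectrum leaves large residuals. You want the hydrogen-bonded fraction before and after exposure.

Most people first add another bonded N–H component to the fit. However, the hump, along with a sharp 1566 cm⁻¹ band, is attributed to radical cations and their mixed-valence aggregates with neutral molecules. These also deplete the free peaks, affecting several times more molecules than are oxidised. Neither refitting nor deducting the radical percentage recovers true bonding.

Integrate only the 3433 cm⁻¹ peak to obtain A. Evaluate α = 1 − A/(cℓε), where c is total concentration, ℓ is cell thickness and ε is the neutral monomer's integrated molar absorptivity. Quote the starting α as an estimate. Label the later α and the difference "at most", since the real increase may be nil.

The assignments have been little tested, so repeat the exposure while following 1566 cm⁻¹, 820 nm and TEMPO-calibrated EPR. If their normalised curves match the N–H loss, oxidation may be responsible. Report the radical content too.

To conclude that light builds stacks, require growth at 3290 and 1655 cm⁻¹ beyond an identically handled dark control, backed by promptly measured small-angle scattering.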